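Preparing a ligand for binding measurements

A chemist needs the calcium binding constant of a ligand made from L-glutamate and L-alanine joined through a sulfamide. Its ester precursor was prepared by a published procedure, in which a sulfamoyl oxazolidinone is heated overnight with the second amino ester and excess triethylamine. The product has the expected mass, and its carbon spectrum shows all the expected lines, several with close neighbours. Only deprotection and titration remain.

A binding constant describes one compound, so those neighbouring lines must be explained first. Even published conditions can scramble the α-centres, probably through deprotonation by hot base. For independent inverted fractions p and q, the unwanted diastereomer makes up p(1−q) + q(1−p). Inverting 10% at each centre therefore gives 18% of a compound that has identical mass but may bind differently.

Integrate resolved NH signals or HPLC peaks, confirming separation by spiking with material made from D-alanine ester. If both diastereomers are present, remake the precursor without combining heat and base.

Heat one ester hydrochloride, 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride at 60 °C for 24 hours, trapping acidic gases. Evaporate, stir with ether, filter and concentrate. Combine the sulfamoyl chloride with 1.1 equivalents of the other hydrochloride in ice-cold dichloromethane, adding triethylamine last. About 2.1 equivalents neutralizes all the acid. After 30 minutes at room temperature, wash with acid and chromatograph.

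Evidence for the scrambling is limited and its cause untested, so measure the new batch too before titrating.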